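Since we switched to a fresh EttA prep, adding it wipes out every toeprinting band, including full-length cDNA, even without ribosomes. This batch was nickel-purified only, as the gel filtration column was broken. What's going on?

Most likely the prep carries an RNase that gel filtration used to remove, and it's destroying your template. Next comes reverse transcriptase inhibition by salt or imidazole from the elution. A DNase or phosphatase attacking the primer or its 32P label is less likely.

Incubate your mRNA for 15 minutes at 37 °C with water, new EttA, its buffer alone, and old EttA if any remains. Run half on a urea gel and reverse-transcribe the rest.

- If the new protein degrades the RNA, repurify by anion exchange. Load at pH 7.5 to 8 in about 50 to 100 mM salt, elute with a gradient to 600 mM, and test fractions for RNase before pooling.
- If the RNA survives but buffer alone blocks extension, dialyse or desalt into your old storage buffer.
- If the free primer has also vanished from your existing gels, suspect DNase or phosphatase, and repurify the same way.

Without ion exchange, borrow a sizing column, or remove the imidazole, rebind to nickel and wash with 20 to 30 column volumes containing 1 M NaCl and 20 mM imidazole. Don't count on RNasin, which targets RNase A family enzymes and misses the usual E. coli ones. Repeat any translation assays done with this batch, since mRNA degradation would look like inhibition by EttA.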